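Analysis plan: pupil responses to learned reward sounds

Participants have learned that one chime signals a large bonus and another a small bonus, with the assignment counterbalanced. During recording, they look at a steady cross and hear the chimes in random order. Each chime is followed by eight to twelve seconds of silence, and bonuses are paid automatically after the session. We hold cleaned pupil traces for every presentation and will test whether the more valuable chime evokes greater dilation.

These traces arise as a sound evokes a dilation that peaks a second or two later and then subsides. Mean size can miss an effect when people prepare at the last moment for a predictable target, because the lagging pupil has barely responded by its onset. That situation calls for dilation rate. Here, no target follows and no action needs preparing. We will therefore average diameter from 0.5 to 2.5 seconds after each chime, subtract the mean of the 500 ms before the chime, and compare the two sounds within participants.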